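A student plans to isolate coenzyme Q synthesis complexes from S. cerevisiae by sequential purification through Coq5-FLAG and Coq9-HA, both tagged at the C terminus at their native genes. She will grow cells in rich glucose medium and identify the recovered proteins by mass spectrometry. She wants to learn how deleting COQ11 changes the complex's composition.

A hasty protein list could present material from a pathway impaired by tagging as the normal complex, because yeast can ferment glucose without coenzyme Q.

1. Would two healthy single-tagged strains exclude that possibility?

No. In a prototrophic yeast background, C-terminal tags on Arg2 and Arg5,6 leave plate growth normal individually but cause arginine auxotrophy together. This makes the Coq pair worth checking, without predicting that it will fail.

2. What comparison should she make?

She should wash two independent, verified double-tagged isolates, untagged cells and both single-tagged strains, then spot 3 μL of tenfold dilutions from OD600 0.5. For arginine enzymes, the plates would be minimal medium with and without arginine. Here she should compare glycerol, where growth needs coenzyme Q, with glucose.

3. If the parent passes, can she purify from the deletion strain too?

Not yet. Among the arginine enzymes, deleting SAM5 switches the failing pair to Arg7 and Arg5,6, so clearance belongs to one genotype. She should repeat the panel with coq11Δ controls and purify only when both isolates match them.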